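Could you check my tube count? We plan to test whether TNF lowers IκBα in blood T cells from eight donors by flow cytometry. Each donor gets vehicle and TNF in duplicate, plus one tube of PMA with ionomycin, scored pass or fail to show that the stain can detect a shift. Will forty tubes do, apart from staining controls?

Your control borrows a recipe for a late response to trigger an early one. Early steps can need fewer inputs, which misleads anyone who credits the shift to the whole recipe. Indeed, 50 nM PMA alone activates NF-κB in essentially all T and B cells at 30 minutes, though not robustly in monocytes.

That could only affect your design if you were asking what each ingredient contributes, or treating PMA alone as a weak stimulus. Your control just has to lower IκBα, and it passes whether or not ionomycin helps. Go ahead with five tubes per donor, forty in all, and compare TNF with each donor's own vehicle.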